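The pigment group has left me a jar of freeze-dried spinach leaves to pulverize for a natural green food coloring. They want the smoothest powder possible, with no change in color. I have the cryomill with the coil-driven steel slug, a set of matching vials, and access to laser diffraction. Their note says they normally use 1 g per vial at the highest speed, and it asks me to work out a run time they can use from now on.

I will compare impactor rates first, using fresh 1 g loads at 8, 10, 12 and 15 per second. Everything else stays constant: 5 minutes to chill, four grinding periods of 3 minutes, and 1 minute to recool between them.

They only asked about time, but a coil-driven slug can make its finest powder well short of full speed. Perhaps it cannot complete its travel when the field switches quickly, though that is conjecture. If their speed is past the optimum, I could keep extending the run and still hand back needlessly gritty spinach.

My score will be D[3,2] = 1/Σ(vᵢ/dᵢ), using each diameter dᵢ and its share of the volume vᵢ, and lower is better. I will watch the 90th-percentile size for grit too.

Once I have a rate, I can try periods of 1 through 5 minutes and take the earliest point where the curve flattens. I am borrowing from sparse evidence on roots, so I will remill my choice and the neighboring rates from new leaves before writing down both speed and time for them.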